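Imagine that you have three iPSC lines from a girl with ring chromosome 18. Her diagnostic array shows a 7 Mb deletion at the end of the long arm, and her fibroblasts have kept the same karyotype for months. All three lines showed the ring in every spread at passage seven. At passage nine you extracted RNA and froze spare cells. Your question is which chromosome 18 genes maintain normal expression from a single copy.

Which genes actually have a single copy? You don't know yet. Rings can break and rejoin as iPSCs divide, however quiet they were in fibroblasts, and the microscope tells you little about what remains inside them. Each line needs its own SNP array on those passage-nine cells.

Lay each profile beside the girl's. Use regions of known copy number to gauge noise and correct compression, then calculate C = 2 × 2^L from each segment's log2 ratio.

Suppose a supposedly intact stretch gave L = −0.5. That is about 1.4 copies, and for a simple loss, 2 − C tells you that about 60 percent of cells lack one copy. Model it as 1.4 or leave it out. Reserve whole-number labels for segments that fit them, and flag gains.

Now suppose her deleted tip read two copies, with all of chromosome 18 homozygous. That line has replaced the ring with a second normal homologue. Using her diagnostic array, you would have announced perfect compensation in genes that simply had two copies.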